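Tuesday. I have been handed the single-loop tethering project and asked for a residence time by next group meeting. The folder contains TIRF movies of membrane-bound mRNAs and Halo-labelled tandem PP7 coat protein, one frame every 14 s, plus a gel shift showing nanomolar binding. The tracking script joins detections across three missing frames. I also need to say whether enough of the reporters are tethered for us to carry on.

These tracks arise as coat proteins land, leave after roughly three or four seconds, and get replaced on the same loop. My script would turn several visitors into one long resident, and the gel shift cannot tell me cellular timing. I need fresh, sparsely labelled movies at about 0.3 s per frame, with barely any joining. Dark frames probably mean departure, which I will check by varying laser power and weakening the loop. For tethering, I will label heavily, image every 2 s for 5 min, and count reporters with at least one 8 s visit.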